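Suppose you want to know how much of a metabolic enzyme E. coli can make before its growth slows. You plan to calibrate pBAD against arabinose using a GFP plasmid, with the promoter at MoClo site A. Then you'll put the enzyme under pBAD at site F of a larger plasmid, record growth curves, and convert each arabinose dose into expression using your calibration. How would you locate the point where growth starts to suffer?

Look at your horizontal axis before you fit anything. It assumes pBAD is equally strong in both plasmids. Yet replacing the four-base scar upstream of a promoter can move expression more than tenfold, and among A, E, F and G, pBAD is weakest behind F. You could conclude that cells tolerate lots of enzyme when they are making very little. Changed contact with RNA polymerase is a likely explanation, but it remains unconfirmed.

So insulate first. Choose a reporter target, say tenfold induction. Place 36 random bases between the scar and pBAD, and screen roughly two 96-well plates by cytometry, with AraC present, with and without arabinose. Retest and sequence the matches. You have to screen, because a spacer that just looks neutral isn't dependable. Do likewise for the plasmid's other promoters, and keep each spacer attached through calibration and assembly.

This approach is established for reporters and an inverter circuit, so your enzyme gene needs its own check. Measure enzyme abundance from the finished plasmid, and plot growth against that.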